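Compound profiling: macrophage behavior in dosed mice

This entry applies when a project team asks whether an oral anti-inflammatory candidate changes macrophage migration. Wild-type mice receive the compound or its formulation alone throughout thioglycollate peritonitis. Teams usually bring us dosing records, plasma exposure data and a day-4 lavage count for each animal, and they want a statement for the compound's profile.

Do not sign off on those counts alone. A compound that halved both influx and per-cell loss would leave the steady-state number untouched. Such cancellation is plausible but unproven, so check each candidate as follows.

1. Pilot the lipopolysaccharide (LPS) lot. Without a clear fall in control counts, the exit test says nothing.
2. Fix equivalence margins and group sizes. For 80% power, use roughly 32s²/(ln Q)² mice per arm, with s the pilot standard deviation of natural-log counts and Q the retention ratio worth detecting.
3. Elicit cells with 1 mL of intraperitoneal 4% thioglycollate. On day 4, randomly split each dosing group between intraperitoneal LPS (1.25 µg in 250 µL) and PBS, and harvest after four hours. This is the key step, because the brief window gives recruitment little time to offset exit.
4. Record absolute live F4/80-positive macrophage numbers. Exclude eosinophils, which also carry that marker.
5. Model log counts with compound, LPS and their interaction. The exponentiated interaction, Q, is the dosed group's LPS/PBS ratio over the controls' ratio, and Q above 1 suggests hindered exit. Separate significance tests cannot establish that difference.
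6. Always run transwells, since lavage losses can also reflect adhesion, clotting or death. Take LPS-free cells from about six mice per group. Load 100,000 in serum-free medium containing 0.5% BSA onto 5 µm filters, over either plain medium or 10 ng/mL MCP-1. Count the undersides after 18 hours. Analyze the conditions separately so that general slowing stays visible, and remember that a reversible compound may wash out.
7. Report "altered" if Q's confidence interval excludes 1 and the transwells concur. Report "unchanged under these conditions" only if both assays' intervals sit within the margins. Otherwise, write "inconclusive" or "assay-specific."
8. Investigate disagreement with viability and cytokine measurements, because a compound that blunts LPS sensing can mimic impaired exit.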